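A dissected lymph node comes with its capsule and stubs of vessel, even after trimming. Bacteria lodged there form colonies when the node is ground and plated, and are credited with entering its immune tissue. Stained sections reveal where they really sit.

Cultured epithelia can likewise carry stray cells on top. If those take up a reporter, flattened images record delivery to the sheet, and side views are needed to correct the count. Each method loses a boundary and assigns outsiders to the interior.

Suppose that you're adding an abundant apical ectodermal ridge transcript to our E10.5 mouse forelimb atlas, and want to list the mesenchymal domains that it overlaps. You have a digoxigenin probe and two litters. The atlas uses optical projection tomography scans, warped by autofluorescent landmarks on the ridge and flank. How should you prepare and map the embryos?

This job also rests on a narrow boundary. The ridge lies against mesenchyme as the capsule lies against immune tissue, or stray cells against their sheet. Dark NBT/BCIP would erase it from the anatomical scan. In these maps the result is inward spread of ridge signal, despite the intuition that a gap should open, so your list would gain false entries. Resolution and landmark placement are probably both responsible.

Side views of the warped map won't rescue you, since the error is already in them. Proceed as follows.

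1. Detect the transcript with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde.
2. Fix unstained, stage-matched references in 4% paraformaldehyde with 0.2% glutaraldehyde.
3. Fit each warp to anatomy, apply it to the signal, and combine at least four specimens.
4. Map markers of adjacent, separate tissues, and label overlaps of comparable depth unresolved. Even fluorescent maps can't reliably separate touching layers.
5. Verify remaining candidates in unwarped scans, sections or double-labelled specimens.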